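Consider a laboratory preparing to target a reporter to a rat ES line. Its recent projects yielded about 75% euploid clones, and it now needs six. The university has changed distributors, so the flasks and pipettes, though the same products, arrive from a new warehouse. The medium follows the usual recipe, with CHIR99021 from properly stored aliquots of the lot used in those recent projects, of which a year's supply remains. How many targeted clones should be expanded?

A past euploidy rate is a fair guide when the conditions that produced it still hold. One change that can invalidate it is a new source of CHIR99021, which may double aneuploidy or worse within a few passages despite similar stated purity and healthy growth. Such a change calls for karyotyping split cultures in both products before the old rate is trusted.

Here the inhibitor comes from the very lot that produced the 75% figure, and there is enough to finish the work. The change of distributor has not touched it. No comparison of sources is needed, and the ordinary calculation applies.

Divide the number of clones required by the expected euploid fraction, which gives 6/0.75 = 8. Eight clones yield six euploid ones only on average, and would fall short about one time in three. Treating clones as independent, expanding eleven raises the chance of obtaining at least six to above 95%. The laboratory should therefore expand about eleven, record the supplier and lot as usual, and karyotype the candidates before injection.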